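Linkers of about 15 and 60 residues can look equally effective in artificial tethers that join peroxisomes to the endoplasmic reticulum, two compartments that exchange calcium. Deplete the cell's own tether, and only the longer construct detectably restores some transfer. Native contacts probably conceal the difference.

More generally, when a system already has a means of doing what we add, the untreated sample is no true zero, and the addition is judged against hidden activity.

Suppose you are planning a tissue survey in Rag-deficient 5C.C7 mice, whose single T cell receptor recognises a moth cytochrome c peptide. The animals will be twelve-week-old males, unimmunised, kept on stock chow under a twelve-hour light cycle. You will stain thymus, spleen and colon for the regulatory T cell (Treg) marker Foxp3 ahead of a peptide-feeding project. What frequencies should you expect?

The peptide corresponds to the artificial tether, and any cross-reactive gut antigen to the native one. Expect few or no Tregs in thymus and spleen, but leave the colon open. Predicting zero there could lead you to discard real cells as a staining fault.

In ovalbumin-naive, Rag-deficient DO11.10 mice, Tregs can exceed the wild-type 10–30% of intestinal CD4+ cells while being absent from thymus and scarce in spleen. Food or microbial antigen probably induces them. Laboratories disagree, and 5C.C7 may have no such population. With no identified source to deplete, check as follows.

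1. Measure percentages and absolute counts in each tissue of untreated mice, alongside wild type.
2. Confirm that any gut Tregs carry the transgenic receptor.
3. Judge origin by examining the thymus, since background cells can mimic thymic Tregs in Helios, Neuropilin-1 and DNA demethylation.
4. Repeat on purified casein diet started before weaning, which should shrink a similar background without erasing it.
5. Give each peptide-fed group an untreated control on the same diet.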